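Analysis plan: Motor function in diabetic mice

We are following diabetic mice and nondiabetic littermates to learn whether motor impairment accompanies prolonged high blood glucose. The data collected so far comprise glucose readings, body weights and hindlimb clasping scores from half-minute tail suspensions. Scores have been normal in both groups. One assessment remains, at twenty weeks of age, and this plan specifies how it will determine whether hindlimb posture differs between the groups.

Rationale. The existing scores establish only that clasping was absent for 30 seconds. In mild neuropathy, the hindlimbs may remain apart for one or two minutes and then slowly converge, while most unaffected mice stay open through six. The final assessment will therefore run longer and use a continuous measure.

Recording. Subject to ethical approval, each mouse will undergo one filmed, continuous six-minute tail suspension from a fixed support, with its abdomen facing the lens. Distress will end the session, and early stops will be reported by group. We will not divide the time into shorter bouts, because rest might erase the effect.

Measurement. An assessor unaware of group will measure the angle formed at the tail base by lines to the two heels. Frames will be taken at ten-second intervals, excluding those in which the mouse twists or climbs. This sampling rule is prespecified but has not been validated. Each animal will contribute an early mean for 1–2 minutes and a late mean for 4–5 minutes.

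Outcomes. The late mean is the primary outcome. We will estimate the group difference and its confidence interval in each window, with animals as the units. Progressive closure will be calculated as late mean minus early mean, so that negative values indicate narrowing.

Checks. Nondiabetic littermates will supply the reference range and the variance for sizing further cohorts. Widespread closure among them will prompt a review of the equipment and genetic background. Because the windows derive from one demyelinating model at one age and may not transfer to diabetes, we will also plot angles by minute and apply no fixed cutoff.

Interpretation. Similar early angles followed by smaller late angles in diabetic mice will suggest mild impairment. Attributing it to neuropathy will require support from nerve conduction and rotarod testing. A null result will be reported as no detected difference during six minutes at twenty weeks, leaving undetected or later neuropathy open.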